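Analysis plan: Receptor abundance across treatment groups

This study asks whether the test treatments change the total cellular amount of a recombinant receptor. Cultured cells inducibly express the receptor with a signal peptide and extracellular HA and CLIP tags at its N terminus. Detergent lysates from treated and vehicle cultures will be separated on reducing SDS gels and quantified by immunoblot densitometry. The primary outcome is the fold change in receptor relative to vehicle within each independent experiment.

Such lysates can contain both mature, N-glycosylated receptor and a faster immature form, and denaturation does not make both visible to every antibody. Anti-HA may detect only the immature form even when the mature one predominates, so altered processing could be mistaken for altered abundance.

Quantification will therefore use a CLIP-reactive anti-SNAP antiserum. Bands will be assigned on that blot using parental cells, uninduced cells and cells exposed to about 6 µM tunicamycin for the whole induction. A band will count as receptor only if parental cells lack it, and as mature if tunicamycin replaces it with a faster species.

After background subtraction, each lane's total will be (mature + immature) / loading signal, which will then be divided by the vehicle total. The secondary outcome will be mature / (mature + immature). Near-saturating radioligand binding will provide an independent check on the trend.

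Anti-HA data will be admitted only if both antibodies give matching patterns on identical lysates. No correction factor will be applied, because support for the bias is qualitative and may not extend to other constructs or clones.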